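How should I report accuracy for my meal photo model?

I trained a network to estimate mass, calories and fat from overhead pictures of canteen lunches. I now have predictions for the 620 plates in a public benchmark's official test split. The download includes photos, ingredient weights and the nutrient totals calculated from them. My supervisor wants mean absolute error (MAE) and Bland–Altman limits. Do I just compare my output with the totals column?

Best answer: Audit that column first, even though it's official. Gross weight errors in under 1% of plates can inflate MAE and widen the limits as much as tenfold.

With your predictions closed, look for impossible totals, compare each ingredient with normal portions, and check that the weights add up. Inspect flagged plates' photos. Fix weights only on independent evidence, recompute mass and nutrients, keep real large servings, and exclude irreparable records.

Then score identical predictions against original and corrected labels. Report both, counting changes and exclusions. The first allows comparison with published work, and the second better reflects accuracy.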